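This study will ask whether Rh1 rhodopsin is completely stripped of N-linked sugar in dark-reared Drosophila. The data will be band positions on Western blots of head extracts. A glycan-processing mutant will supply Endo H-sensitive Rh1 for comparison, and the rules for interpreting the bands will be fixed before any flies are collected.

A quick call of "fully stripped" from alignment with a PNGase F digest could misclassify protein that still carries one sugar. Endo H-digested Rh1 can sit slightly above that reference, probably because of its residual GlcNAc, although the aspartate formed by PNGase F may contribute or account for it all. Since supporting evidence is limited, we will not presume that our gels show this gap.

Resolution will be assessed first. Mutant extract will be digested to completion with each enzyme separately, and final buffers will be matched. Untreated material, each product and a mixture of the stopped reactions will occupy adjacent lanes in duplicate. Only a reproducible doublet in the mixture will qualify the gel.

On qualifying gels, dark-reared samples will be run beside both references, with and without each enzyme. Bands that align with the PNGase F product and respond to neither enzyme will be reported as consistent with no N-glycan, pending confirmation by mass spectrometry. If no gel qualifies, we will record the blots as inconclusive and rely on mass spectrometry alone.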